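A macrophage can give a heavy immunoblot band for the channel CALHM6, yet release no detectable ATP through it in a standard calcium-removal test. The channel probably sits inside the cell until immune activation brings it to the surface. Knowing how much protein exists tells us little about how much is in position.

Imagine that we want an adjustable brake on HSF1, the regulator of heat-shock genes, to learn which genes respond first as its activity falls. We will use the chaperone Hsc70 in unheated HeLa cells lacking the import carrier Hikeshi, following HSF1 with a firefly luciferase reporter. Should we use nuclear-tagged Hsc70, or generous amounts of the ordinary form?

Once again, a protein must move before it can act, and will seem feeble if it cannot. For Hsc70, the nucleus is what the surface is for the channel, and without Hikeshi most stays outside. Unlike the quiet channel, though, it changes the measurement: the cells glow brighter, as though the brake were an accelerator. Luciferase is a fragile cytoplasmic enzyme, and the excluded chaperone may be extending its working life.

Generous amounts therefore cannot stand in for the carrier. Choose Hsc70 with a classical nuclear localization signal, which enters by another route, and adjust the brake through plasmid dose. Check its position by microscopy, and trust a dimmer glow when the cell's own heat-shock transcripts decline too.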